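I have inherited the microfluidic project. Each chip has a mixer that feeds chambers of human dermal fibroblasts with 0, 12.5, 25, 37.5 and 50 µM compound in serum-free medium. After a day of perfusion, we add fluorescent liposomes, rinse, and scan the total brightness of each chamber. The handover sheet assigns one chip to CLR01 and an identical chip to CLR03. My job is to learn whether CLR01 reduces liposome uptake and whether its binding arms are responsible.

Chamber brightness depends on how many healthy cells remain, so I cannot simply divide one chip by the other. CLR03 can be the more toxic compound. In serum-free foreskin fibroblasts, it can lower 24-hour MTT viability beyond 16.7 µM, while CLR01 is tolerated as high as 50 µM. Three of my four control doses exceed that mark.

If CLR01 leaves a fraction r of the vehicle signal and CLR03 leaves a fraction v of the cells, my ratio will be about r/v. Losing half the control cells would completely hide a true halving of uptake.

First, I will titrate both compounds on the chips, with our actual density, medium, flow and duration, adding several points between 15 and 50 µM. I need nuclear counts as well as a metabolic reading. The evidence for 16.7 µM is slim and the mechanism unknown, so 25 µM is only suspect until I measure it.

Second, I will assign separate ceilings, and I am fixing the pass mark now at 90% of vehicle viability.

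Third, I will run both compounds at identical concentrations beneath both ceilings. A 16 µM inlet would give 4, 8, 12 and 16 µM, which means adding a low-range CLR01 chip.

Fourth, I will keep the original CLR01 gradient and compare it with its vehicle chamber, tracking viability in parallel. The diluted CLR03 chip cannot serve as its match. If uptake falls only beyond the shared range, I must write that dependence on the cavity remains untested.

Finally, I will check that CLR03 chambers resemble vehicle in cell count and brightness. If both drop, I will dilute further. Dividing by cell number would not fix abnormal uptake in stressed survivors.

I won't just add serum for protection, since 20% fetal calf serum abolishes CLR01's antiviral activity and might suppress this effect too. New cells, medium, timing or batches will need another titration. If CLR03 passes everywhere, the twin chips can stay.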